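Established disorder and B-factor predictors (IUPred, DISOPRED3 and PROFbval) do not rank per-residue flexibility significantly better than a rule that simply orders predicted secondary structure as coil > strand > helix. Flexibility here means local variation in NMR ensembles. The usual evidence of skill, a positive correlation with that variation, therefore misleads, because a predictor can earn one without improving on the rule.

**Why does such a simple rule compete?**

One possible reason is that loops vary more than helices and strands, so merely recognizing loops earns a correlation. Alternatively, the rule may score mainly by marking tails and long disordered segments as coil.

**What should I compare my predictor with?**

Require it to beat the rule. Predict secondary structure from sequence with PSIPRED, then assign helix = 1, strand = 2 and coil = 3. This baseline is recommended without a direct comparison against controlling for predicted disorder and distance from the termini, so use those controls too.

**How do I run the check?**

Before claiming to predict graded flexibility, score your predictor and the rule on the same held-out proteins. Use per-protein Spearman correlation with per-residue RMSD, averaged over separately superposed, sliding 10-residue windows. Report the median paired difference, its confidence interval and a Wilcoxon signed-rank test.

If your predictor clearly wins, claim only better ranking of ensemble spread, since merely separating tails from other coil could win. Otherwise, claim no advantage, and add proteins if the interval is wide. Neither result reveals which signal your predictor uses.

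**What score can I realistically hope for?**

Even CABSflex, a simulator given the experimental structure, reaches a median correlation of only about 0.7. Use that as a practical upper reference, which individual proteins can exceed. The sequence-based predictors FRAGFOLD-IDP and DynaMine beat the rule while scoring a little under 0.5.

**How far does this hold?**

It is established for whole-chain scoring of partly disordered proteins 50–150 residues long. For longer chains, complexes, fully ordered or mostly disordered proteins, or relaxation data, include the rule rather than assuming your predictor beats it.

**When is the usual approach enough?**

Plain correlation is enough to describe how well a tool ranks variable residues, or to choose between two tools in a paired comparison. For classifying residues as ordered or disordered, score against disorder labels. But before claiming an advance in predicting flexibility, show that you beat coil > strand > helix.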